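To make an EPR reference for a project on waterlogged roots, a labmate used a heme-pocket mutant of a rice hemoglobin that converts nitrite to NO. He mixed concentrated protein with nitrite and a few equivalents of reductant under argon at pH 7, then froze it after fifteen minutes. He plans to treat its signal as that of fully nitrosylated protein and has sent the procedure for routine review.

Full occupancy cannot be assumed. If NO escapes the heme after the reductant is spent, sites stay empty and the reference reads low. He should reduce first, then add around 30 equivalents of the NO donor diethylamine NONOate so that mass action keeps NO bound. The sample should remain sealed until its heme spectrum settles, which could take over an hour, and then be frozen anaerobically. This approach comes from bacterial nitrite reductase variants and may not transfer to a globin, so he should quantify treated and untreated portions against Cu-EDTA.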